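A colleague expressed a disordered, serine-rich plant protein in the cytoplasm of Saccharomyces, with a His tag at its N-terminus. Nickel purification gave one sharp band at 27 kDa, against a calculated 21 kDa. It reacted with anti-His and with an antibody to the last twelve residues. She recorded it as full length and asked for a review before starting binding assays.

Her assignment is sound. A high band can conceal truncation when yeast secretes a disordered protein, because O-mannosylation slows the fragments and even tagless ones may copurify on nickel. Her protein was made in the cytoplasm, so it never met the secretory glycosylation machinery. A modest upward shift is ordinary for disordered chains, which often bind SDS poorly, and her routine blots already place both ends in the same sharp band. She has no need for mannosidase digestion or fragment sequencing and can start the binding assays.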